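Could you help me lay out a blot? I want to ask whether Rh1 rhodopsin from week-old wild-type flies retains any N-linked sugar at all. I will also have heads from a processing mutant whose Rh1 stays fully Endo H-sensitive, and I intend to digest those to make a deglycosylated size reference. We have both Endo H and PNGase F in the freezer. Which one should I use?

Use both, because a single reference cannot show whether your gel distinguishes one sugar from none. Rh1 can run a little higher after Endo H than after PNGase F. That probably reflects the GlcNAc that Endo H leaves, though the aspartate created by PNGase F could explain some or all of it.

1. Homogenize and sonicate 20–40 heads per genotype in denaturing buffer. Modify the New England BioLabs protocol by using a final 1% SDS in that buffer and incubating for 4 hours at 22°C.
2. Digest each genotype completely with each enzyme separately, adding nonionic detergent before PNGase F. Match the final buffers.
3. Run untreated mutant extract, its two digests and a mixture of the stopped digests in neighbouring lanes, in duplicate. Interpret nothing further unless the mixture reproducibly splits in two.
4. Run the untreated and digested wild-type samples beside both references.

If wild-type Rh1 matches the PNGase F reference and neither enzyme moves it, report it as consistent with lacking N-glycan. If the mixture stays single, improve the separation or turn to mass spectrometry.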